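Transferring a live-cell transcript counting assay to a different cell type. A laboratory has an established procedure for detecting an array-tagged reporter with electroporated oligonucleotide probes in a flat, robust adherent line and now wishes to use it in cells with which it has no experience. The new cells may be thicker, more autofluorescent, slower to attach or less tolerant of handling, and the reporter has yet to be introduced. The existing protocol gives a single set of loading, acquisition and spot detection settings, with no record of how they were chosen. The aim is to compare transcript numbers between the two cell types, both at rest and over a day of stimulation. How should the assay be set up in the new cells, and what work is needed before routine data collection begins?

Treat the existing settings as a starting point, and validate counts in both cell types against single-molecule FISH. Otherwise, a difference in detection will look like a difference in expression. Allow several weeks once the reporter line exists.

First, image unlabeled new cells for autofluorescence and thickness, and find a coating, such as fibronectin, that speeds attachment. Introduce the same reporter at low copy number, ideally at the same locus, and confirm that the array is intact, since repeats can recombine. With random integration, measure copy number and use several clones. Check induction by FISH before involving live probes.

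Next, optimize delivery in both lines with a small grid of pulse strengths and probe concentrations, perhaps a quarter, half, one and two times the present dose. Score viability, attachment and spot contrast, including reporter-negative cells to measure false spots. Choose the lowest dose at which counts plateau and the earliest recovery time at which cells look normal. With 2′-O-methyl beacons against a 3′ UTR array, include 0.4 to 0.8 µM, which often suffices. Higher doses can raise reporter mRNA and protein within a day in some lines, possibly by stabilizing the transcript, and so mimic a cell type difference. If electroporation is poorly tolerated, try bead loading or microinjection of attached cells.

Acquire stacks through the entire cell at about 0.3 µm spacing, quickly enough that moving transcripts are not counted twice. Spinning disk confocal helps in thick cells, and a far-red dye helps with autofluorescence. Set detection thresholds for each line by the same rule, such as a fixed false-positive rate in negative cells. Then fix loaded cells and perform FISH against the coding region to measure detection efficiency, both at rest and at peak induction, when spots may overlap.

Finally, pilot the full day with untreated, pulse-only and loaded cells, with and without stimulus. Agreement with FISH within loaded cells cannot show that expression is unchanged, because both methods count the same RNA pool. Compare loaded with pulse-only cells in each line, measuring mRNA by FISH or qPCR and protein by flow cytometry, and lower the dose if expression rises. Early and late detection efficiencies will reveal probe loss. If signal fades, stagger loading so that every time point has the same probe age, ideally under five hours. Record the settings and their rationale, then collect at least three independent experiments with both lines in parallel. If individual cells need not be followed, a fixed FISH time course is simpler and more reliable.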